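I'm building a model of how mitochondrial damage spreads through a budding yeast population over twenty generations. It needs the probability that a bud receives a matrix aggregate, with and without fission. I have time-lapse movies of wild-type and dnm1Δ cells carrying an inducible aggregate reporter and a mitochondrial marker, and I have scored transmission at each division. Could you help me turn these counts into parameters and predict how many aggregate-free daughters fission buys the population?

Replace the input for your no-fission condition before fitting anything. Fusion continues in dnm1Δ and creates nets that concentrate aggregates. Transmission can therefore fall below wild type, and your model could compound that effect into a prediction that fission harms daughters. A mitochondrial volume term will not repair it, since aggregates are not spread in proportion to volume.

1. Obtain the main parameter from dnm1Δ fzo1Δ, which remains tubular. Add dnm1Δ mgm1Δ, thought to have a discontinuous matrix, to explore the loss of residual clustering. Keep your dnm1Δ data as a morphology control.
2. Knock out DNM1 before either fusion gene to preserve mitochondrial DNA, and preferably insert the reporter last. Verify tubules without fission using frames about ten seconds apart.
3. Give a 90-minute induction, then film for at least 90 minutes. Log aggregate counts, mean distance to their centroid, and residence in nets or tubules.
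4. Score 150–300 cells per strain. For each starting count n, calculate p(n) as buds receiving any aggregate divided by divisions scored.
5. Check whether passive encounters could supply your clustering rate using t = x²/(2D). Here x is spacing, and D is diffusion relative to the mitochondrion. For 1.6 µm and 0.0001 µm²/s, t is about 3.6 hours, longer than two cell cycles.
6. Run the model with each strain's clustering rate and p(n). In each generation, the aggregate-free fraction of daughters is the average of 1 − p(n) across mothers.

Expect higher transmission in dnm1Δ fzo1Δ than in wild type, and the highest in dnm1Δ mgm1Δ, but use your measured values, because support is limited to one reporter and background. Label the predicted benefit as that of fission and fusion together. Treat the Mgm1 scenario cautiously, since that protein also shapes cristae.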